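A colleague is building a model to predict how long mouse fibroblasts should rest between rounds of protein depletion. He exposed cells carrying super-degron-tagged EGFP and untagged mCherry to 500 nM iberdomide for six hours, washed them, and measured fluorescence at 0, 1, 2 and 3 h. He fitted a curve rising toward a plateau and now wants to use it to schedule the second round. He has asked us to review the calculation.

The schedule depends on a continued rise that is unlikely to happen. With 500 nM, tagged EGFP should be lower at 6 h than at 3 h, and his sampling ends before that reversal. The second round could begin in cells that are still largely depleted. Refitting cannot repair this, and a repeat wash is unlikely to help.

He should redo the first round at 10 nM, with 1, 3 and 30 nM alongside. At 10 nM, depletion is almost as rapid, and about seven-tenths of the signal returns within 3 h and persists through 24 h.

After 6 h of treatment, he should rinse into drug-free medium, keeping washed vehicle and continuously dosed controls. He needs a pretreatment sample, his existing early times, and new samples at 6 and 24 h. The quantity to model is (EGFP − background)/mCherry relative to vehicle, using geometric means of mCherry-positive cells. He should fit the lowest effective dose whose recovery holds, allow a plateau below baseline, and check the second round directly.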